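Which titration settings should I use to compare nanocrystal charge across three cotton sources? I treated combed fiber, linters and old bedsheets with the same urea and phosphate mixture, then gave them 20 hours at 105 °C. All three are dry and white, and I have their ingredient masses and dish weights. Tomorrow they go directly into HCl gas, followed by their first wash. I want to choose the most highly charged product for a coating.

Change tomorrow's plan first, or you may have nothing worth titrating. Twenty hours removes water but leaves much of the urea. Unwashed cotton at that stage can be perfectly white and still go black almost on contact with room-temperature HCl gas. The damage is permanent.

Put all three back at 105 °C with ventilation. For each, plot net mass over initial dry solids, excluding hydration water. Wait until the linear drop and its slower tail have both ended, a little above 1 − (urea mass / initial dry solids). Expect two to three days altogether, but let each curve decide, since packing may alter the timing. Then blend, allow roughly 6% moisture uptake and try a little of each in the gas. There is no established residue limit, so any that blackens needs its parent batch cured longer.

Hydrolyze for four hours at about 1.1 bar, flush, suspend and neutralize to pH 6.5. Displace ammonium with 1 M HCl, wash below 50 µS/cm and microfluidize. High charge blurs titration endpoints, so check your ranking against elemental phosphorus analysis.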